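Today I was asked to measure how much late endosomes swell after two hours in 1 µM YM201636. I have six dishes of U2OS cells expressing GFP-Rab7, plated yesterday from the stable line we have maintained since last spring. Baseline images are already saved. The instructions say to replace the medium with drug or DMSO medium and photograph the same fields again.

Is one medium change enough? It would be risky after plasmid or siRNA delivery, when leftover transfection reagent can precipitate YM201636 and I would wash at least three times with complete medium first. These cells, though, get their GFP-Rab7 from a long-established integration, so there is no reagent residue to remove. I will follow the instructions as written: dilute the drug in warm fresh medium, aspirate once, and give three dishes drug and three matched DMSO. Two hours later, I will image them and compare endosome diameters.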